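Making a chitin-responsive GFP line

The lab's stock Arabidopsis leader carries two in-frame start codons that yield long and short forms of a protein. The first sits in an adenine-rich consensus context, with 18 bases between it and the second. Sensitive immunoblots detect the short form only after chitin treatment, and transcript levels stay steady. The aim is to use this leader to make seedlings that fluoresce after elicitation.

The usual design keeps the native junction and shifts the frame, and its flaw is that ribosomes scanning past the first start still translate the payload. That matters when a leaky first start lies just ahead of the second, and it calls for a stronger context plus about 15 spacer nucleotides. This leader already has the context and the spacing, and its second start is silent at rest. Use the ordinary frameshift.

1. Retain the full leader and its native context, because trimming may remove the switch.
2. Add one base between the starts and begin GFP at the second. The resulting 19-base gap puts the first start out of frame with GFP.
3. Read through the new junction. An extra start codon could produce GFP directly, and a stop in the first frame ahead of GFP could permit reinitiation.
4. Compare mock and chitin treatments, with an in-frame construct to show that the reporter works.
5. Confirm by immunoblot and RNA measurement, since microscopy can miss faint background and cannot distinguish translation from transcription.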